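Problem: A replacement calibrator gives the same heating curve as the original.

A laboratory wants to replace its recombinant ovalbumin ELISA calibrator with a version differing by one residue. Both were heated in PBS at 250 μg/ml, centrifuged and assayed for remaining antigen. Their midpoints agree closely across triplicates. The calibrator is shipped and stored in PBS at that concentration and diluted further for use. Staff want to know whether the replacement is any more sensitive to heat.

The usual approach is to compare midpoints in buffer alone, and its weakness is that it can miss a defect that emerges among concentrated macromolecules. That matters when the result must represent a crowded environment such as a cell, where self-association is favoured. In that case, both proteins should be heated with and without 30% Ficoll.

This calibrator, however, spends its working life in dilute PBS. The test already reproduces the conditions of interest, so accept the ordinary reading and leave Ficoll out.

To finish, express each supernatant reading as a percentage of the same protein's unheated control. Fit the midpoint, T50, and calculate T50(replacement) − T50(original) with a confidence interval. If that interval excludes any drop large enough to matter to the laboratory, record that the replacement has comparable heat stability in this formulation. If it is too wide, add replicates at 2°C intervals around the transition. State the buffer, protein concentration and heating time alongside the result. The matching curves need no corrective action.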